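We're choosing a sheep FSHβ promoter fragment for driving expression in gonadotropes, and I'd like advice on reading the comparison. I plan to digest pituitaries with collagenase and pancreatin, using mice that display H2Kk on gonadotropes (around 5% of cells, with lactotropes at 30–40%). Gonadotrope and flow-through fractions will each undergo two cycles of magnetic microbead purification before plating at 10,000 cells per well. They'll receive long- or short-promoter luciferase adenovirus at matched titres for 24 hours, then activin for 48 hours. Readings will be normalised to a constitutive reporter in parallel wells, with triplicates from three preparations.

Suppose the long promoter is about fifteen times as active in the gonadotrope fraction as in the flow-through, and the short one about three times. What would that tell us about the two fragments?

I'll start with purity, since gonadotropes are outnumbered nineteen to one and lactotropes alone outnumber them about sevenfold. If a magnetic cycle keeps roughly 80% of gonadotropes and carries over 2% of other cells, one pass gives about 70% purity and two give well over 95%. Two depletions would leave around 0.2% gonadotropes in the flow-through. Even at a poorer 90% purity, with 1% left behind, a true twentyfold preference would read as about fifteenfold. Cross-contamination therefore understates selectivity, and since both viruses meet the same fractions, it can't create the gap between them. Serious stripping of H2Kk by the proteases would likewise be hard to square with a fifteenfold result.

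Could I run short of cells? At roughly half a million cells per pituitary, I get 25,000 gonadotropes before losses. Two promoters and the constitutive reporter in triplicate need 90,000, so pooling around six to ten mice per preparation should do.

Then I wonder whether gonadotropes simply take up more virus or survive the three days better. The constitutive reporter largely corrects for both. Any cell-type bias in that reporter would scale both ratios equally, so a twofold bias could weaken the short fragment's apparent threefold preference but would leave the fivefold difference between fragments intact.

I would read the long fragment as about five times more selective for gonadotropes under activin stimulation, with the short one retaining a modest preference. The extra sequence contributes much of that selectivity, and the normalised readings within each fraction will show whether it raises expression in gonadotropes, suppresses it elsewhere, or both. Provided its absolute output is sufficient, I'd choose the long fragment for targeting gonadotropes within the pituitary.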